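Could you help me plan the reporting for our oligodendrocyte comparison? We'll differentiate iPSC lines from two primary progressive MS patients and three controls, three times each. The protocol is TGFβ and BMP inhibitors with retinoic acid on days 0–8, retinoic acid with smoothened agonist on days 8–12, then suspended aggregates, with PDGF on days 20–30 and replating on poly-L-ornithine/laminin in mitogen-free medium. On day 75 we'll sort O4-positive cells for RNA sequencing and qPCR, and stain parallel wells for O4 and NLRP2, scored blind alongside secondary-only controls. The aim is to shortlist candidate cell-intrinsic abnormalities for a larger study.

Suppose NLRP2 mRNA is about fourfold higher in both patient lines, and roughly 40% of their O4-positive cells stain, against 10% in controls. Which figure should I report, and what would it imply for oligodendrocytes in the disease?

Your day-75 O4-positive cells will be immature and will have spent their whole lives in culture, so could the protocol itself induce NLRP2? It might affect the baseline, but all five lines get the same treatment, so a shared effect would not explain the gap. Patient cells would have to respond differently, which is itself the sort of cell-intrinsic candidate you want to shortlist.

Report both figures. Lead with the roughly fourfold mRNA increase in sorted cells, and give 40% versus 10% staining as protein-level support. Their agreement would fit with more cells expressing NLRP2, although it doesn't exclude higher expression per cell. Plot each donor separately with the three differentiations shown, since your sample size is two versus three.

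The result would put NLRP2 on your shortlist as a candidate intrinsic abnormality of oligodendrocyte-lineage cells in primary progressive MS. Whether it tracks the disease beyond these donors and lines, and also appears in patient brain tissue, are questions for the larger study.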